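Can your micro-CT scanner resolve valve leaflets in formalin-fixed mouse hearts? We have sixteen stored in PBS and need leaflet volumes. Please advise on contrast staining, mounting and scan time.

Micro-CT can resolve mouse leaflets after contrast staining, provided the scanner achieves about 3 to 5 µm voxels on a heart-sized sample. I can't confirm that for this particular instrument, so book one pilot scan before committing all sixteen. Leaflets are only a few tens of micrometers thick in places, and you want at least four or five voxels across them.

1. Trim away the apex, keeping the papillary muscles, and gently flush out blood, since clots stain strongly and merge with leaflets. If the hearts have spent weeks in PBS, refix overnight first.
2. Stain in buffered Lugol's solution, about 0.5 percent iodine and 1 percent potassium iodide, for 48 to 72 hours with rocking in the dark. Use about 10 mL per heart and refresh daily. Buffering limits shrinkage.
3. Rinse briefly and mount in 1 percent low-melting agarose in a narrow, sealed polypropylene tube. Fill the chambers while submerged to avoid bubbles, and let the sample settle for 30 minutes in the scanner.
4. Start around 60 to 70 kV with a 0.5 mm aluminum filter and 2,000 to 3,000 projections. Allow roughly one to three hours per heart, or about a week for the set.
5. Segment blind to group, with a fixed rule for where the leaflet meets the annulus and chordae. Repeat a few to check reproducibility, and expect this to take longer than scanning.

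Stagger the staining so every heart gets the same exposure, and mix groups across days, because shrinkage directly affects volume.

If iodine contrast is poor, 0.5 to 1 percent phosphotungstic acid shows collagen well but may need a week or more to penetrate. If leaflets have collapsed against the wall, serial sections with Cavalieri estimation are the fallback, and iodine can be removed beforehand with sodium thiosulfate.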